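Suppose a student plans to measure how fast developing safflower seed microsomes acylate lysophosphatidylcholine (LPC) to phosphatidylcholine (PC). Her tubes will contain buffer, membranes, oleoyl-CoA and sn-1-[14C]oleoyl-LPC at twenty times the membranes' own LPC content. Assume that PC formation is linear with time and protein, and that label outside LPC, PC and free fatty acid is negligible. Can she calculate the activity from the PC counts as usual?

**When can a generous LPC dose give a misleading picture?**

The concern arises when oilseed microsomes receive no acyl-CoA and the aim is to detect transacylation. Under those conditions, safflower membranes turn oleoyl-LPC mainly into PC at doses near the endogenous pool. Limited evidence indicates that a large excess can give mainly free fatty acid instead. One would then match the pool and also count diacylglycerol as a probable product of the PC.

**Does that concern apply to her tubes?**

It does not, because she supplies oleoyl-CoA and is measuring the acylation that it drives. Excess LPC can work well for that reaction, and her assay is linear with time and protein. Other products carry negligible label, so there is no downstream product worth adding to the PC.

**How should she obtain the activity?**

She should subtract the blank from the PC radioactivity, divide by the specific radioactivity of the LPC, and then divide by incubation time and protein mass. She should keep her planned dose and report the result in nmol per minute per mg.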